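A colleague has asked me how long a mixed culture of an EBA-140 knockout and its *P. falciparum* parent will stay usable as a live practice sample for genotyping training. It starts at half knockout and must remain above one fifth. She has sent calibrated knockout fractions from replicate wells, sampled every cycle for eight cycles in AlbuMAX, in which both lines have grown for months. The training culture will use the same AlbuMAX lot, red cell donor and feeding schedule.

With an invasion-ligand knockout, a single medium is a worry when the estimate has to stand for fitness more generally, since the cost in serum can be far larger than in AlbuMAX. Here the culture I am predicting will grow under the very conditions that produced the data. There is no change of supplement, and both lines are already adapted. Her measurements are the right ones, and a serum arm would add nothing to this forecast.

I'll do the ordinary fit of ln[p/(1−p)] against 48-hour cycles for each well, with p as the knockout fraction, using the points within the assay's range. Averaging the slopes and changing the sign gives s.

The log odds begin at zero and reach about −1.39 at one fifth knockout. For positive s, the mixture should therefore last 1.39/s cycles, or twice that many days. I'll use the upper confidence limit of s to suggest a cautious date for remixing. If that date falls beyond the sixteen days she observed, I'll ask her to check the fraction along the way.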